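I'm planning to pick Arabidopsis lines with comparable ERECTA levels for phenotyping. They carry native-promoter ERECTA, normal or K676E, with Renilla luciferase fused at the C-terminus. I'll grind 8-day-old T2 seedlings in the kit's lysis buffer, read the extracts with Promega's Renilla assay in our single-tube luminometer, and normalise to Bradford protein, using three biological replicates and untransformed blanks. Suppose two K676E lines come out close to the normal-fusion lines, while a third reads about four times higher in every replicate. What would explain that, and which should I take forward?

The natural reading is that the third line makes about four times as much fusion protein. Independent transformants carry their T-DNA at different sites and often in different copy numbers, so a spread of that size is ordinary, even with the native promoter. Its appearance in every replicate points to a property of the line.

What would undo that is light output failing to follow the amount of fusion, so let me think about whether it could here. Each receptor is made with one luciferase, and the assay supplies coelenterazine in the same buffer for every sample. Plant pigments can absorb some of the blue light, and extraction of a membrane protein may be incomplete, but these are seedlings of the same age, ground the same way and normalised to protein. Those losses should be similar throughout, with no reason to differ fourfold in one line. K676E itself cannot explain it either, since all three mutant lines encode the same protein and two read like the normal fusion. Renilla light does decay after mixing, but with a consistent delay before each reading, that adds only a little scatter. Your untransformed blanks cover the background.

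T2 segregation is also too small an effect. An unselected pool from a single-locus parent averages one copy of that locus per seedling, and even an entirely homozygous pool would average only two.

So the straightforward reading holds: the third line is a higher expresser, most likely because of its insertion site or extra copies. Take forward the two K676E lines that match the normal-fusion lines, and leave the high one out of the matched comparison, since extra receptor could partly compensate for the mutation. That gives you two independent mutant lines to phenotype at comparable ERECTA levels.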